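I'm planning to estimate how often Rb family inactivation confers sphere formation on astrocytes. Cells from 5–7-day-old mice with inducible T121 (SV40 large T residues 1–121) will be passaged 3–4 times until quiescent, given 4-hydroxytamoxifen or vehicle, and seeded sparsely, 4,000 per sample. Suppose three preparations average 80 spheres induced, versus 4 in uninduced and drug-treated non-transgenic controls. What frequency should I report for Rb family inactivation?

I start with 80 spheres from 4,000 cells, or 2.0%, against 0.1% in controls. The drug-treated non-transgenic cells show that neither 4-hydroxytamoxifen nor background sphere formation explains the increase.

Could T121 be acting through something other than the Rb family? This fragment retains the LXCXE motif that binds pRb, p107 and p130, plus the J domain that helps disable them, and it lacks large T's p53-binding region. Other interactions exist, but they would have to generate much of a twentyfold increase to change my reading. Releasing quiescent cells from Rb restraint is a much likelier explanation, so I wouldn't make a binding-defective mutant a condition of reporting.

I also wonder about the denominator, since some treated cells may not recombine. If, for illustration, 80% expressed T121, the net frequency among them would be about 2.4%. That is a modest shift, and stating the result per seeded cell avoids assuming complete induction.

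I would report that T121-mediated Rb family inactivation confers sphere formation on about 1.9% of seeded astrocytes above background, or roughly 1 in 53, under these culture conditions. I would give the underlying 2.0% and 0.1% alongside it.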